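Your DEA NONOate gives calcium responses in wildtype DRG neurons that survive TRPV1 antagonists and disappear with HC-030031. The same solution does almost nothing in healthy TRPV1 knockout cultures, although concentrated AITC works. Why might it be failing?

My best bet is that TRPA1 is less sensitive in the knockout neurons, although you should exclude donor decay first because that is quickest. Your antagonist results point to TRPA1, and concentrated AITC only shows that some functional channel remains.

1. Deleting TRPV1 can almost abolish TRPA1 responses to an NO donor, even though acute blockade largely spares them. TRPV1 may help maintain TRPA1 expression or function over time, which a few minutes of antagonist would not undo. The effect varies between labs and agonists, so check it in your cultures. Strain background or culture conditions could also lower TRPA1 expression. Compare AITC at 3, 10, 30 and 100 µM in both genotypes, ideally littermates cultured together with identical NGF. A rightward shift, smaller responses or fewer responders would support reduced sensitivity. Ten minutes of pretreatment with 100 µM forskolin and 50 µM m-3M3FBS may partly restore the donor response by sensitising TRPA1 through PKA and PLC. Three to ten times more donor is also worth trying.

2. The donor may be spent by the time it reaches the knockouts. This becomes the likeliest cause if you use one working solution and run wildtypes first. At pH 7.4, its half-life is about 16 minutes at room temperature and two minutes at 37 °C. Keep the stock in 10 mM NaOH on ice, and dilute it at a fixed, short interval before each application, checking the final pH. You can check the stock by its absorbance near 250 nm in NaOH.

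3. The order of additions may differ. AITC given beforehand desensitises TRPA1, so apply the donor first, to previously untreated coverslips.

For the next session, alternate knockout and wildtype coverslips, with and without pretreatment, starting with a knockout and diluting fresh donor for each. Record for five minutes, since TRPA1 responses to NO can be slow. Follow with 10 µM AITC, 100 µM AITC and finally KCl. Include fully decomposed donor as a control for breakdown products.

If fresh donor alone restores the response, it was timing. If both donor and low AITC fail only in knockouts, or pretreatment restores a response that HC-030031 blocks, TRPA1 sensitivity is probably reduced. If AITC sensitivity is normal, confirm the defect with another donor, such as SNAP, then test whether re-expressing TRPV1 rescues it.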